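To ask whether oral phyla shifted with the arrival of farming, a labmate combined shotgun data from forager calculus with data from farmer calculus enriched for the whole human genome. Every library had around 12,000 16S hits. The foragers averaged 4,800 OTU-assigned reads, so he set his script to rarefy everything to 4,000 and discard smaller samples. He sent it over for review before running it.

That cutoff could remove every farmer. Captured calculus may assign only half as many of its 16S hits, even with an undiminished 16S fraction, lengthened human fragments and under 1% human DNA. Anticipate 12,000 × 0.4 × 0.5, or 2,400 reads. The halving is only a rough guide, so count each library's assigned reads and choose a depth both groups reach, perhaps 2,000. Discarding the farmers would waste useful data, because phylum composition tends to survive capture. Confirm that against a few uncaptured farmer aliquots before interpreting any dietary shift.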